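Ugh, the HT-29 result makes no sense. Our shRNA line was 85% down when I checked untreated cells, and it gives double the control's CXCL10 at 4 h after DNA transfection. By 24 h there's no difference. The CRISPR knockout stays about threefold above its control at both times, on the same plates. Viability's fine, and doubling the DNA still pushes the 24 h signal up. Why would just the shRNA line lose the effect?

My best bet is that DNA transfection brings your target back in the shRNA line. You've only measured knockdown in untreated cells, and a silenced transcript can recover partly or fully within 24 h of stimulation. The shRNA line could then make enough protein to restrain CXCL10, while the knockout can't make any. The target may be interferon-inducible, or silencing itself may weaken. The mechanism is uncertain, and rebound can happen even when the target stays flat in control cells.

Measure target mRNA and protein in the shRNA line and its control at 0, 4, 8 and 24 h after mock and DNA transfection, with the knockout as a blot control. Normalize everything to untreated control cells as well as calculating percent knockdown at each time, which alone can hide a rebound. Leftover 24 h RNA could give you a first answer today, and adding an IFN-beta well for each line will test whether interferon alone is enough.

If protein climbs, treat the 24 h shRNA result as inconclusive and rely on the knockout for late times, or use CRISPRi and check that it holds after transfection. A second hairpin could rebound too. If protein stays low, the residual amount may simply be enough to shut the response down, only more slowly. Comparing hairpins of different strengths would test that.

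Less likely, the knockout's late effect is a clonal quirk or the early shRNA effect is off-target. An independent knockout pool and an shRNA-resistant rescue would settle those, but I'd run the time course first.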